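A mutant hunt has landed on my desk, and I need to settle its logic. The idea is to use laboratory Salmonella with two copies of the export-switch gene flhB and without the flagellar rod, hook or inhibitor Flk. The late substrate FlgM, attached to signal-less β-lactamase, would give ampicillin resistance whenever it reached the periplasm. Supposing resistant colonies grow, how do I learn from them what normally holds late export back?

I must sort them by route before interpreting them. In this Salmonella background, the selection gives secY mutants, which very likely bypass the flagellum through the Sec pathway. It also gives export-pore mutants, which need the ruler FliK even with no hook to measure. Looking only at switch regulators would miss both.

I'll therefore delete fliP in each isolate to shut down flagellar export, then retest on ampicillin. I'll set aside those still resistant, and map and sequence the others, starting with flhBAE and fliE–fliR.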